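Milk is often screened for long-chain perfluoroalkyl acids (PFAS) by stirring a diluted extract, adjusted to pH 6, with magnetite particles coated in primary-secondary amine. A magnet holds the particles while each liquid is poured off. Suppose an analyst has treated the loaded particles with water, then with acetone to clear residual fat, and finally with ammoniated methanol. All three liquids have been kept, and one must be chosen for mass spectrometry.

The acetone is the fraction to analyse. Choosing the ammoniated methanol borrows a rule from weak anion-exchange cartridges, which hold PFAS through an organic wash until base is applied. These particles appear to bind by a mixture of charge and hydrophobic attraction, and plain acetone releases most long-chain PFAS within about 30 seconds. The final basic fraction probably contains only the remainder, so it can make contaminated milk look clean.

Evaporate the particle-free acetone nearly to dryness under nitrogen and redissolve it in 200 µL of methanol. Store and ship it in polypropylene without PTFE liners, since fluoropolymers can contaminate the extract. In future preparations, remove fat before loading by freezing the extract at −20 °C for an hour and filtering.

Evidence for this sorbent is limited, and the split between successive fractions is inferred. Confirm it with blanks and spiked milk, measuring every fraction and adding labelled standards only after elution, where they cannot conceal losses. Short-chain PFAS, neutral precursors and other amine sorbents need their own tests.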